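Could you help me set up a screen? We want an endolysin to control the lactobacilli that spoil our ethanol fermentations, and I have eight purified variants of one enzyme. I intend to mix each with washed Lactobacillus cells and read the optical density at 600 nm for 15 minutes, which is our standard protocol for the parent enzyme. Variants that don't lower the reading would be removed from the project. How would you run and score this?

A turbidity trace that starts flat can still end in rapid lysis. This is known on pneumococci, where Pal mutants with serine in place of non-catalytic cysteines lag for an hour or more without reductant. At least one kills about as well as wild type by three hours, yet the wild type's prompt curve gives no hint of the delay.

Such long lags aren't established for your enzyme or for lactobacilli, so test your cutoff before discarding anything. Use one enzyme concentration and one buffer for all eight, and include enzyme-free cells throughout, because untreated cells also lose turbidity. Take a variant that looks inactive at 15 minutes and follow it for three hours under your usual conditions. If it falls well below the control late in the run, your protocol misses activity.

By default, leave every flat well recording and follow any drop to completion. Correct for control decay, inspect the raw traces, and fit completed curves to a Boltzmann sigmoid. Describe those that never drop as showing no lysis at that dose within that time, and rank the rest on lag and maximal rate as two separate measures.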